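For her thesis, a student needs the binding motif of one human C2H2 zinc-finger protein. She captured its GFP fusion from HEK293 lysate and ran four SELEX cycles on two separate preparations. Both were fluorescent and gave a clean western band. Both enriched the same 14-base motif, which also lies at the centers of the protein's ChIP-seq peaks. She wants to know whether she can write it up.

Calling this result provisional because it came from lysate would undervalue a sound motif.

**1. When does protein source matter?**

It matters when you still need a motif. Zinc-finger arrays yield one roughly three times as often from wheat germ extract as from lysate, and good expression guarantees nothing.

**2. Does that concern apply here?**

It does not, because her preparations reproducibly enriched a motif that ChIP-seq supports. Sources that work generally agree on sequence preference.

**3. What should she do?**

She should report the motif and its supporting evidence without remaking the protein.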